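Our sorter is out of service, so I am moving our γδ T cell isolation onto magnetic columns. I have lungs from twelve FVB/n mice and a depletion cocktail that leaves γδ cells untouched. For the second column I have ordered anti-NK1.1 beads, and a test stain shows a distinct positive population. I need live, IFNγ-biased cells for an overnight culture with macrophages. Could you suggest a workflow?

Most people would reach for those NK1.1 beads first, because the marker favors CD27⁺, IFNγ-biased γδ cells in C57BL/6J mice. In FVB/n the association reverses. NK1.1 is higher on CD27⁻, IL-17-biased cells, especially the abundant lung Vγ6⁺ subset, so your column would probably retain mostly the wrong cells.

Select with CD27 beads instead.

1. Check that your depletion cocktail spares the cells you want, and run it on the pooled lungs.
2. Capture CD27⁺ cells, saving the flow-through as an IL-17-biased comparison. Expect the bound cells to be a minority.
3. Omit any subsequent NK1.1 column. It has no demonstrated benefit here and could concentrate Vγ6⁺ carryover.
4. Stain both fractions for TCRδ, CD3 and PD-1. Many CD3-bright, PD-1-high cells in the eluate suggest contamination.
5. Give spare aliquots three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.

Evidence for the strain difference is limited, and CD27 only enriches, so complete that check before starting the macrophage cultures.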